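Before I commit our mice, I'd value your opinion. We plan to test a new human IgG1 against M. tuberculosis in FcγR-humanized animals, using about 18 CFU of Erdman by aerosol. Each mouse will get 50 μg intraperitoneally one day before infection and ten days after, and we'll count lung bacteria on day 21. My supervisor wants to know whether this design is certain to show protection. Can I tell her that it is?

No, but you can tell her that it is a design that works for detecting protection. The human IgG1 P1AM25 cuts lung counts about tenfold on it. Not every antibody protects, and yours has still to prove itself.

You are right to avoid simply adopting the two-week endpoint used in C57BL/6 mice. Although your animals have that background, their untreated lung burden is lower than wild-type at two weeks and makes up the difference by four. An early harvest can therefore offer less room to measure a fall. That doesn't establish day 21 as the best day, or mean that burdens are equal by then, but you need neither to get a useful answer.

Here is how I would run it.

1. Randomize humanized mice to your antibody, an isotype control and, if you can obtain it, human IgG1 P1AM25. That last group is what will make a negative result interpretable.
2. Give the first 50 μg intraperitoneal dose on the eve of infection.
3. Expose the groups together to about 18 CFU. Resist raising the dose to get bigger counts, because protection against heavier challenges is unproven.
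4. Give the second 50 μg on day 10. It may or may not be essential, but it belongs to the schedule that works.
5. Plate lungs on day 21, and compare log counts with those of the isotype group. Treat spleens as secondary, because some will yield no colonies and even P1AM25 has no significant effect there at this stage.

If your antibody lowers lung counts, you have your evidence. If only P1AM25 does, yours has shown no protection under these conditions. If neither does, examine the delivered inoculum, the dosing and the control counts before judging your candidate.

Promise your supervisor a fair test, add the positive control, and go ahead on your dates.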